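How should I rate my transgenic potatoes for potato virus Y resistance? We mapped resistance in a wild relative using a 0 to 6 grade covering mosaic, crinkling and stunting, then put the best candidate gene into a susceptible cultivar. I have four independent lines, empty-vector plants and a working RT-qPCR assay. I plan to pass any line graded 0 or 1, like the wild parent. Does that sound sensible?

Best answer: That cutoff could discard a working gene. One gene may lower virus tenfold or more and relieve one symptom while another persists and keeps the grade high. Give mosaic, crinkling and stunting their own scores, from 1 (absent) to 5 (severe throughout), blind and against each line's mocks. Never add them or take the worst. Compare each with empty-vector plants using Mann–Whitney tests corrected for multiple comparisons. If independent lines reproducibly have less virus and at least one milder symptom, call that resistance, and report remaining symptoms as incomplete protection.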